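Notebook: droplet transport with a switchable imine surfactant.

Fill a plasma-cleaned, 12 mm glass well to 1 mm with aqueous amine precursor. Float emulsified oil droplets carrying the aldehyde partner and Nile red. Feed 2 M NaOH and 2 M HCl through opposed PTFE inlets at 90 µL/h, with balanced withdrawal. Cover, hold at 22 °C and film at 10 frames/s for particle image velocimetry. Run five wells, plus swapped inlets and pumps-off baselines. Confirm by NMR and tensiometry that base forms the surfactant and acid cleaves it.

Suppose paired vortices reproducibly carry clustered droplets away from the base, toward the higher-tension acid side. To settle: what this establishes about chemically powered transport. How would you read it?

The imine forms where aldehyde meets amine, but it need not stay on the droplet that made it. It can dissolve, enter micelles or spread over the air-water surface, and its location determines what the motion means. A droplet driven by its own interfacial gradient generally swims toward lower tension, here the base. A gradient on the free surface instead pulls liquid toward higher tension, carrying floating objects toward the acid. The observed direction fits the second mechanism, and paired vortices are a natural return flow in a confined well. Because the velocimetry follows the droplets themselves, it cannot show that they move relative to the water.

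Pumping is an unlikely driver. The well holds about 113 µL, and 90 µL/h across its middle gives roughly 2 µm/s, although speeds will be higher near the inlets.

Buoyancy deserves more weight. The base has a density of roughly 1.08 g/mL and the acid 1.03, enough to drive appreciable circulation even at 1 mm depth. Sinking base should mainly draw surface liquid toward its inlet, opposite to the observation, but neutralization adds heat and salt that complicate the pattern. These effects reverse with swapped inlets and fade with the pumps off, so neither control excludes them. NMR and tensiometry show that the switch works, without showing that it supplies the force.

Is buoyancy large enough to produce the whole pattern? The shallow-layer estimate, Δρgh³/(48μL), approaches 1 mm/s before dilution, hundreds of times the pumping speed. Its direction is uncertain with two dense feeds and an outlet in a round well, and any confined current can close into paired vortices. The tension difference between separately prepared solutions, meanwhile, is only an upper bound on what exists in the well. The agreement in direction therefore cannot identify Marangoni flow, and the same vortices might form with no surfactant at all.

The film also contains two observations, circulation and clustering, which need not share a cause. The feeds could stir the well while the imine only changes how the droplets gather.

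The result establishes that opposed feeds move the droplets, and I would leave the mechanism unassigned. Run wells without amine and wells without aldehyde, keeping both feeds at 90 µL/h and the depth at 1 mm. Compare flow pattern and speed with the complete system, and record clustering separately. Credit the surfactant only with what disappears or weakens in both omissions. If the vortices persist, the feeds suffice to drive them, with buoyancy a plausible but unproven cause.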